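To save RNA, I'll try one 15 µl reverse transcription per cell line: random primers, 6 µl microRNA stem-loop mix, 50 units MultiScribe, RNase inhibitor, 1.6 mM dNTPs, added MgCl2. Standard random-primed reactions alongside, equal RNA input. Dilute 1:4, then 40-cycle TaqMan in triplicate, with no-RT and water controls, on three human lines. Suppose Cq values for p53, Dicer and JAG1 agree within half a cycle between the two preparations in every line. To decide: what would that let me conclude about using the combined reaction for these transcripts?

I first ask whether the stem-loop primers could distort the messenger RNA measurements. They might compete during reverse transcription or carry over and alter PCR efficiency. However, they are designed for short microRNA ends, they are diluted before amplification, and TaqMan signal requires a specific probe. More importantly, my comparison already includes their effects. Even a 3 percent change in the amplification factor would move Cq by about one cycle over 25 cycles. To escape notice, a substantial PCR effect would need to be cancelled by an opposite change in cDNA yield for all three transcripts in all three lines, which seems unlikely.

I also consider whether agreement could come from genomic DNA or contamination, which would be the same in both preparations. The no-RT and water controls test this directly. If they are blank or many cycles later, and my sample Cq values are comfortably within the quantitative range, I can dismiss it.

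I would conclude that the combined reaction is a suitable substitute for standard random priming for p53, Dicer and JAG1 in these lines at this RNA input, with agreement within half a cycle, or about 1.4-fold. I can use it to save RNA, keeping one preparation method throughout any comparison of small expression differences. The result covers these three transcripts, so my reference gene and the microRNAs would need their own side-by-side check.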